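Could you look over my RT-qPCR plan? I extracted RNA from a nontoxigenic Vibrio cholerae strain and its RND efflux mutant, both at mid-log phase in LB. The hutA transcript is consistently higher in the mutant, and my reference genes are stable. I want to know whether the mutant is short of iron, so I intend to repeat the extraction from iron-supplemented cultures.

Extra hutA transcript arises when Fur repression lifts or when the envelope stress regulator CpxR becomes active. Efflux loss activates CpxR in LB, making that your leading explanation. Supplementation cannot decide, because iron also shuts Cpx off, as does blocking siderophore synthesis.

Instead, amplify irgA, tonB1 and vibF alongside hutA from both strains and a cpxR deletion of each. Calculate mutant-to-parent ratios within each background. If only hutA rises, and only with CpxR present, report no evidence of iron limitation in LB. Several transcripts staying high without CpxR would support Fur derepression.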